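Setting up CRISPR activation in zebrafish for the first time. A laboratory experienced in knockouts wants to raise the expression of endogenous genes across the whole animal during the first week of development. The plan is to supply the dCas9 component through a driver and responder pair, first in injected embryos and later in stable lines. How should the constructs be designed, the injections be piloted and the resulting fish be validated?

I'd use a QF-VPR driver (the QF DNA-binding domain fused to VPR) with a separate QUAS:dCas9-activator responder. Avoid ubiquitous Gal4, whose DNA-binding domain appears much more toxic. With Tol2, even 15 pg of ubi:Gal4-VPR can kill nearly every embryo, and milder versions may yield no founders. Use ubi:QF-VPR for injections but hsp70l:QF-VPR for stable lines, since it too is toxic at high levels and surviving ubiquitous lines may express weakly.

Activation varies greatly between genes, so prove the guides work before raising any lines. Compare dCas9-VP64, which is gentler, with dCas9-VPR, which is usually stronger. Use five QUAS sites, which resist silencing better than UAS, a 2A fluorophore to show expression, and different heart and lens markers on the two Tol2 constructs. Put U6-driven guides on a third so the pair is reusable.

Unlike knockout guides, these should sit about 50 to 300 bases upstream of the transcription start site used at your stage. Choose four to six per gene, and sequence the promoter in your own stock for polymorphisms.

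First inject about 100 to 200 pg of dCas9-activator mRNA with 50 to 100 pg of pooled guides at the one-cell stage, and run qPCR at 24 hours, since the effect fades within days. Include a published working guide set. Then find your own tolerated dose by trying the plasmids at 10, 20 and 30 pg total with 25 pg of Tol2 mRNA, scoring survival and shape through day five. Driver-only, no-guide and non-targeting controls, all with transposase, separate toxicity from real phenotypes. Mosaicism dilutes the signal, so select broadly fluorescent embryos and use at least three clutches.

Raise driver and responder lines separately, keeping two or three independent founders each and outcrossing to single insertions that still express strongly. Combining components only in experimental crosses keeps harmful overexpression out of your stocks. Start with daily one-hour shocks at 37°C from day 2, piloting earlier ones if needed. Measure the target at days 1, 3, 5 and 7 against identically treated siblings, with approval for work past independent feeding. Check tissue coverage by in situ hybridisation, test neighbouring genes, and reproduce phenotypes with independent guides. Recheck fluorescence every generation.

Genes that are already highly expressed often barely respond, and for those a ubi-driven cDNA is the better tool.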